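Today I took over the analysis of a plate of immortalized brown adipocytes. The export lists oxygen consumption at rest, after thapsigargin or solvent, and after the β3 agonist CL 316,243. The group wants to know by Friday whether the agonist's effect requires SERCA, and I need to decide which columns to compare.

My choice of starting point matters most. Thapsigargin may push resting respiration up while leaving the peak where it was, so subtracting the reading just before the agonist could manufacture inhibition. I'll keep all three stages in the plot, but calculate each group's mean rise as peak minus the rate before any drug. One minus the ratio of treated rise to solvent rise gives the sensitive fraction. I'll suggest a SERCA requirement only if that total rise falls and the treated cells are still healthy.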